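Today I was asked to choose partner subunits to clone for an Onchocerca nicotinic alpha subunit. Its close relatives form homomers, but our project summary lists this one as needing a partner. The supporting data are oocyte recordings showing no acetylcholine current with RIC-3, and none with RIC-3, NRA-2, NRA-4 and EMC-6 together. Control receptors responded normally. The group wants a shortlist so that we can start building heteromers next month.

My shortlist depends on the homomer really being inactive, and these recordings cannot establish that. A helper mixture can silence a receptor that its members would individually rescue. Before ordering primers, I will give the subunit RIC-3 plus just one of NRA-2, NRA-4 or EMC-6, and compare each group with RIC-3 alone on day three. This behavior is known mainly from one receptor, so I will check any response in another batch. A repeatable current would remove our reason for requiring a partner. I would then combine helpers only where that surpasses the best one.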